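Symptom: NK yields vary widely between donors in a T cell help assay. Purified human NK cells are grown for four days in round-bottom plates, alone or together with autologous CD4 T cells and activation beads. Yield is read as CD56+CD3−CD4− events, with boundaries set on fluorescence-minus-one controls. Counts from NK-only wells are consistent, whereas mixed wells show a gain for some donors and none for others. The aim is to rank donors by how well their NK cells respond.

The telling detail is that the NK cells must test negative for T markers after four days pressed against activated T cells. Contact can move CD3 onto NK cells, and dim CD4 may accompany it. The affected share can run from under a tenth to over a third, enough to reorder your donors. Those discarded are probably also the ones that received help.

1. Repeat the assay with NK cells labelled with CFSE before plating, in all conditions. Include T-only wells.
2. Stain for viability, CD56, CD16, NKp46, CD3 and CD4. Break up conjugates with EDTA and pipetting, and draw a tight live singlet gate.
3. Take dye-positive events, including those dimmed by division, and verify NK markers. For existing unlabelled cultures, take CD56+ cells with either NKp46 or CD16. CD56 by itself lets in some activated T cells, and insisting on CD16 misses some NK cells.
4. Examine CD3 against CD4 last. This boundary matters most: keep negative and dim cells, and exclude those reaching the brightness of T cells in the same well. Fluorescence-minus-one and NK-only boundaries cut through real NK cells. Events bright for both lineages are likely conjugates.
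5. Rank donors using this inclusive count in every condition. Give each donor's loss under the old gate as 1 − (strict count/inclusive count).
6. If you sort, score purity by label or NK markers. Reasonable starting targets are at least 95–98% of live cells, with less than about 0.5% T cells or conjugates.
7. Where populations overlap, sort the CD3-dim cells separately and check microscopically that they are single. Their CD5, CD4 and CD40LG transcripts should be far below those of sorted T cells.

Support for this is limited, CD4 transfer is inferred, and the unlabelled gate needs checking against labelled wells. If your NK cells show no shift, ordinary gating remains valid.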